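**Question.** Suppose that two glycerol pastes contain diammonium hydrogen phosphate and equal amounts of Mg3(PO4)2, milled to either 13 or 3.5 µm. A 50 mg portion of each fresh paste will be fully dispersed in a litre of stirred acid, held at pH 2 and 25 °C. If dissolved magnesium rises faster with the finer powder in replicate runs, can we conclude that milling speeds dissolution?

**Model answer.** The claim is that more processing gives more output, which can fail when an intensified step hampers another. Heavier seeding of the mouth bacterium *Porphyromonas gingivalis*, for instance, can leave less biofilm on plastic, for unknown reasons.

When these pastes set as intact bodies, finer powder fails to raise conversion and favours dittmarite over the more hydrated struvite, probably by impeding water entry. This requires a packed mass in which solid products form.

Here the grains are separated and surrounded by liquid, and neither hydrate precipitates in so dilute and acidic a solution. There are no pores between grains to narrow and no skin to harden. The straightforward conclusion stands: milling speeds dissolution under these conditions, and the initial slopes measure by how much.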